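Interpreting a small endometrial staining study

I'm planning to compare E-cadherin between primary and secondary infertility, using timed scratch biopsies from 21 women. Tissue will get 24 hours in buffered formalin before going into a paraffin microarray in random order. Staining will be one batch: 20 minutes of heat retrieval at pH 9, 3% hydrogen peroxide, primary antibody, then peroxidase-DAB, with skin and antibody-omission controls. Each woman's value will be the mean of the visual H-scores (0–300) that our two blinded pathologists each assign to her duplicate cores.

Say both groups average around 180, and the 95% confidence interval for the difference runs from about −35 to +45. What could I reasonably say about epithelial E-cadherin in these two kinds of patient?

An H-score combines staining intensity with the proportion of cells stained, giving a semiquantitative measure of epithelial E-cadherin. Uniform fixation, random array positions and a single staining batch leave little room for a technical difference between groups, so the main question is whether a real difference could have been flattened.

One possibility is saturation. E-cadherin is abundant in endometrial epithelium, and heavy DAB deposition can make different amounts look equally dark. To conceal a large difference, however, this would generally need most cells to be scored as strong, with values approaching 300. Means near 180 leave room in both directions, so a ceiling is unlikely.

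Another is sampling. Scratch biopsies are fragmented, and cores contain varying amounts of glandular and luminal epithelium. Provided that only epithelial cells are scored, the amount of stroma will not dilute the result. Timed collection and duplicate cores limit the remaining variation, and nothing suggests that it would differ systematically between groups. Its likely effect is added scatter, which the confidence interval already reflects.

The reasonable conclusion is that epithelial E-cadherin staining was moderate on average in both groups, with no detectable difference between primary and secondary infertility at the sampled point in the cycle. The data are compatible with one group averaging about 35 points lower to 45 points higher than the other, or roughly 20% lower to 25% higher in score. That argues against a large difference, while leaving a modest one possible, and it would establish equivalence only if differences of that size had been judged unimportant beforehand. These percentages describe staining rather than protein concentration or adhesive function. Because both groups are infertile, the result does not show whether either has normal expression.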